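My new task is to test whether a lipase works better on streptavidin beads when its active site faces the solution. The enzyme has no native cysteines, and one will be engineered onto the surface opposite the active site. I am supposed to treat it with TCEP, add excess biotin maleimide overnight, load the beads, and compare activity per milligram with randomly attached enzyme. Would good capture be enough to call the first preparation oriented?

Capture would only show that biotin is attached somewhere. Some engineered cysteines stay in disulfide dimers despite TCEP, and prolonged exposure to excess maleimide modifies amino groups. If that happens with this lipase, I would be comparing two randomly attached preparations.

I will reduce with 10 mM DTT for 30 minutes, desalt well, and straight away try fivefold biotin maleimide for two hours. A nonreducing gel must show that the desalted enzyme is monomeric. I will load the beads once peptide mapping places biotin on the cysteine and nowhere else.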